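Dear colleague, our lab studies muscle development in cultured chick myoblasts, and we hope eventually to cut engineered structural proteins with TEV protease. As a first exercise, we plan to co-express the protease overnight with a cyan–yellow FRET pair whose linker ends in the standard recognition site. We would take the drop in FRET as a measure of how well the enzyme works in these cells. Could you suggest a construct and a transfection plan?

I would change the linker before judging the enzyme. In cultured human cells, a standard site just before the acceptor of such a reporter is only partly cut overnight, even with a high protease dose. More than half of the FRET remains. A similar result in your myoblasts could lead you to reject a perfectly active protease.

Keep the glycine at P1′, immediately after the cut, and put FLAG directly behind it. In the human-cell reporters, this gives nearly complete cleavage with much less protease plasmid and preserves the released acceptor. Avoid methionine at P1′, which nearly abolishes cleavage there. For chick cells, take the FLAG design as your starting point without assuming that it will be fully cut.

Use C-terminally truncated protease carrying S219V, T17S, N68D and I77V. In a 12-well plate, combine 100 ng of reporter with 0, 100 or 850 ng of protease plasmid. The next day, measure FRET per cell or blot for uncut reporter.

Look for FRET near zero or little full-length protein, and carry forward the lowest dose that achieves it. If much stays uncut at 850 ng, try changing the flanking residues or moving the site next.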